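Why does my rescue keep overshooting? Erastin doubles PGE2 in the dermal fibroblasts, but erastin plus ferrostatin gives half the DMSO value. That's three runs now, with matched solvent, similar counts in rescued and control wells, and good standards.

Most likely, ferrostatin is suppressing basal PGE2. COX needs a little lipid hydroperoxide to stay active, which may be why an antioxidant can push output below control. After three clean runs, I'd believe the result.

The next possibility is glutathione depletion. Ferrostatin keeps the cells alive without restoring glutathione, which mPGES-1 needs, so the rescue could expose a weakened synthase. Less likely, if this is an ELISA, is interference from the compounds.

Run DMSO, erastin, ferrostatin alone and the combination together. If ferrostatin alone also halves PGE2, you have a complete rescue to a lower baseline. If it gives a quarter of the DMSO value, erastin is still doubling PGE2, and ferroptosis dependence is unresolved. If only the combination falls below control, measure glutathione and try restoring it with 1 to 2 mM glutathione ethyl ester. On the same plate, spike both compounds into harvested control medium. A lower reading there means interference, which calls for dilution or C18 cleanup.

It's also worth titrating ferrostatin from about 30 nM to 1 µM and using the lowest fully protective dose. If 100 to 200 nM liproxstatin-1 overshoots too, that favors a shared antioxidant effect. Should things remain unclear, LC-MS will show whether all prostanoids fall or just PGE2.

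For the figure, show all four groups and test the interaction on log values, matched by run, so the rescue is judged against ferrostatin alone. Check that this group stays above your quantification limit.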